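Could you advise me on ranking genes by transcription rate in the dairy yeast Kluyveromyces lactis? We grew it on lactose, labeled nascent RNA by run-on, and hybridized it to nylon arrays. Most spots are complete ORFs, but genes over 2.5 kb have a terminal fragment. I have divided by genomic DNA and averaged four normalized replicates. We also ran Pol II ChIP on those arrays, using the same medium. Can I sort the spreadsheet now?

In baker's yeast, run-on signal drops with ORF length more steeply than Pol II occupancy does, even after division by genomic DNA. The excess is best treated as an artifact, and it would push your short genes too far up the spreadsheet. Closing the gap at 2.5 kb would leave that slope intact on both sides.

The evidence comes from a single platform, so measure the effect in your organism first. Take log2 of both assays and standardize them over the genes they share, saving the run-on mean and standard deviation (SD). Separate complete ORFs from terminal fragments. In each group, fit lowess curves of z-score against length for both assays, starting at a 20% span.

The run-on curve minus the ChIP curve is your bias, and 2^(bias × SD) is the fold error. If the curves coincide, sort what you have. Otherwise calculate (run-on z − bias) × SD + mean, back-transform, and sort that. Finally, confirm that the length trend now follows ChIP, which we are assuming is right, with no extra step at 2.5 kb.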